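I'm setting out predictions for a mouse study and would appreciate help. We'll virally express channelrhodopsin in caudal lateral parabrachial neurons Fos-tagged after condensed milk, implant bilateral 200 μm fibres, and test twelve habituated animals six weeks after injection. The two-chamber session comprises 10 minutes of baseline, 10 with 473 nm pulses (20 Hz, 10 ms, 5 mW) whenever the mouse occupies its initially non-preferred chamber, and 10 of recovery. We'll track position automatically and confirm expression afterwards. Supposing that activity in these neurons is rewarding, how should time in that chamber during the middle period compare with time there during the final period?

Time in that chamber should be high during stimulation and probably somewhat lower during recovery, though still above baseline. Reward encourages mice to enter and stay. Once the light stops, the learned association can outlast it, so ten minutes of recovery may show little decline.

The light alone is unlikely to produce this pattern. Your 20% duty cycle averages 1 mW, warming tissue by roughly a few tenths of a degree at most, and visible leakage offers little reason to prefer a chamber. The clearest prediction is therefore a rise from baseline to stimulation, and similar times in the last two periods would still be consistent with reward.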